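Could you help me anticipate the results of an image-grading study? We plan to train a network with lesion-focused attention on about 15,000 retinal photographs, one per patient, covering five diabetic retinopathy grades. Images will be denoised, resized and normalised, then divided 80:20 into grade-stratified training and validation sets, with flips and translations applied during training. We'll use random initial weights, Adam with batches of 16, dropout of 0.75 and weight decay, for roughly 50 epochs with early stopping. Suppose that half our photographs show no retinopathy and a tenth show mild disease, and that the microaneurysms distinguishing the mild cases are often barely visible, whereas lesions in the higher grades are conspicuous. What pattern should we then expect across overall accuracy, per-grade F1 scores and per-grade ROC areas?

Expect fairly good overall accuracy that conceals a clear dip in F1 for mild disease. No retinopathy should score well, and the higher grades should generally beat mild. ROC areas should look better and more uniform than the F1 scores, with mild probably lowest again.

Mild cases differ from normal ones by a few tiny spots, which denoising and resizing can weaken further. Attention cannot recover detail that has been lost. With five normal photographs for every mild one, the network will tend to call ambiguous images normal, lowering mild recall. Precision suffers too: among roughly 3,000 validation images, mislabelling just 5% of the 1,500 normal ones would add 75 false positives against only 300 real mild cases.

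Accuracy hides much of this, because missing half the mild cases costs only five percentage points. The conspicuous grades should be readily recognised as disease, with most errors falling between neighbouring grades. One-versus-rest ROC areas measure ranking across all thresholds and get credit for easy negatives, so mild disease can have a respectable area despite a poor F1.

Could another initialisation or split change this picture? With 300 mild cases, the sampling error on their recall is roughly three percentage points, and retraining might move it by several more. That could reorder grades with similar scores, but every run faces the same faint lesions and the same imbalance, so the mild-grade deficit should persist.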